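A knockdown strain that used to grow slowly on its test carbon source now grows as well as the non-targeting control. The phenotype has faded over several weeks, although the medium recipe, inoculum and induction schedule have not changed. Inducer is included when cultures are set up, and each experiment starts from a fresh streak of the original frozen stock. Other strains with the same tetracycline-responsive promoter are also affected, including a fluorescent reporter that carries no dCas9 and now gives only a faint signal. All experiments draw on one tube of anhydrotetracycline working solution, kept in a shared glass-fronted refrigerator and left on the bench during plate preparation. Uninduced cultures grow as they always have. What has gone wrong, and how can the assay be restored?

The anhydrotetracycline has almost certainly degraded through repeated light exposure in the refrigerator and on the bench. The faint reporter signal points to failed induction, independent of dCas9.

Discard the tube and make fresh stock from powder, for example at 1 mg/mL in ethanol. Store small aliquots at −20°C in amber or foil-wrapped tubes and dilute on the day. Add it to agar cooled to about 50°C, keep plates and cultures dark, and replace plates made with the old solution.

Confirm by testing the reporter with old, fresh and no inducer at the usual dose. Fresh inducer should restore fluorescence, and if it does not, try a new lot of powder. Then repeat the experiments from the affected weeks, including the reporter as an induction control.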